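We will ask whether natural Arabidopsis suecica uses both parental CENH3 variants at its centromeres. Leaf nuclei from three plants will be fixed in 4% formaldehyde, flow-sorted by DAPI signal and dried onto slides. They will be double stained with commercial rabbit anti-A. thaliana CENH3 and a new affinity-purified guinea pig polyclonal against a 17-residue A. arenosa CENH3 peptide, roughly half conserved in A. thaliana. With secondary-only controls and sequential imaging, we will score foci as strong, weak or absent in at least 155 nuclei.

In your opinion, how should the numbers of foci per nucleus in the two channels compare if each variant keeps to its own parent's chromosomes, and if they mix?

The ceiling is set by the karyotype: A. suecica has 26 chromosomes, 10 from A. thaliana and 16 from A. arenosa. Foci roughly 0.5 μm wide in a flattened nucleus 5 to 10 μm across will sometimes merge, especially where centromeres cluster. This will lower counts but should not make two separate sets coincide throughout. Scoring the 2C fraction avoids extra foci from separated chromatids.

Cross-reaction also deserves consideration, since eight or nine shared residues could form an epitope if contiguous, and secondary-only controls cannot detect this. However, a cross-reacting guinea pig antibody alone would turn segregation into about 10 rabbit foci against 26 guinea pig foci. Mimicking complete mixing would require both antibodies to cross-react. Staining each parental species checks this and is needed before weak foci are interpreted.

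If each variant keeps to its own chromosomes, the expectation is up to 10 thaliana foci and 16 arenosa foci, a ratio near 5:8, at largely separate positions. If they mix, both channels should show the same number, up to 26 and usually somewhat fewer, at coincident positions, although their intensities may differ.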